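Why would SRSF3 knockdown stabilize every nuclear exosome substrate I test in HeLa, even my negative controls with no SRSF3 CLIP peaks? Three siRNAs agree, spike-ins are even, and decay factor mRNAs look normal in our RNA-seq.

My best bet is that you've also lost the exosome adaptor NEXT. In HeLa, SRSF3 knockdown can lower all three subunits (RBM7, ZCCHC8 and MTR4), which would stabilize RNAs that SRSF3 never binds. The mechanism is unsettled, but neither normal mRNA counts nor agreeing siRNAs rule it out. In order, I'd consider:

1. NEXT or another shared factor is depleted. Blot for MTR4, ZCCHC8, RBM7, ZFC3H1, EXOSC3, EXOSC10 and DIS3 against diluted control lysate, and inspect their reads for skipped exons, retained introns and early polyadenylation. Restore whatever drops from cDNA, reblot the whole complex and see whether decay recovers. MTR4 alone may not bring back its partners.

2. The exosome is swamped by misprocessed RNA. Suspect this if the proteins are intact but oligo(dT) FISH shows nuclear accumulation. A shorter, milder knockdown should help.

3. The cells are stressed or arrested. Check growth and phospho-p38, since p38/MK2 signaling weakens RNA binding by RBM7, and harvest earlier. If you use actinomycin D, confirm with a 4sU chase.

The quickest test is to blot leftover lysate. Then harvest at 24, 48 and 72 hours for those blots and qPCR of your targets, negative controls and a few PROMPTs, with siEXOSC3 as a positive control. Direct targets should respond as SRSF3 disappears, while indirect effects may lag.

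If everything rises together, use an SRSF3 degron for two to six hours, checking that NEXT holds steady, or mutate the binding sites in a reporter, which leaves the machinery intact. Until then, I wouldn't take this knockdown as evidence of direct recruitment, even for RNAs with peaks.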